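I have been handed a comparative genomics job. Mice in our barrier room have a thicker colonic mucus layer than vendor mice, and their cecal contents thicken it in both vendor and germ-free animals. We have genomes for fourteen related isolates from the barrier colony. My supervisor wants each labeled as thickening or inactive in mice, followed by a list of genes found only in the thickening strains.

My gene list will only be as good as those labels. Germ-free recipients are tempting, but the cecal transfers supplied every partner organism. An active strain tested without its partners could be labeled inactive, and I would then discard the very genes I want. Vendor mice pose the same risk.

I will therefore assign labels in barrier mice whose mucus has been thinned by an antibiotic. My pilot must show that the drug depletes these strains, spares part of the community, and leaves the mucus thin throughout the assay after withdrawal. Then each group gets one isolate daily for eight days, off the drug.

Untreated and antibiotic-only barrier mice, both given saline, set the scale. I will compute (isolate − antibiotic-only) / (untreated − antibiotic-only) and compare genomes of clear restorers with those of clear nonrestorers. Close relatives may differ, so each needs testing.

This design has little validation across traits. I will check that the pooled strains restore thickness, and leave unlabeled any negative strain that failed to colonize.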